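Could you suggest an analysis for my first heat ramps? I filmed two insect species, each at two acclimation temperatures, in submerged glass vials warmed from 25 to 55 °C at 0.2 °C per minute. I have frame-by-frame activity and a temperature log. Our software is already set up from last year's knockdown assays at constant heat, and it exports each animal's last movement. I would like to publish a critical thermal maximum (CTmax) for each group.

Recalibrate before exporting, because last year's settings are more likely to inflate CTmax than lower it, even if they scored static knockdown much too early. A single bubble detected after coma overrides any twitches missed before it. That explanation is inferred from limited evidence, so establish the direction on your own rig.

1. Film dead insects of each species through the entire ramp. Check whether their signal rises with temperature, and use its maximum per 15-second bin as the threshold.
2. Sum live activity in matching bins, subtract the threshold, and set negatives to zero. The last positive bin is the provisional endpoint.
3. Plot activity against temperature, and watch the video wherever an endpoint lies well beyond the collapse in activity.
4. Hand-score a subset of all four groups. Calculate automated minus manual CTmax, and test for a method effect and a method-by-treatment interaction.
5. Compare last midline crossing and total distance too, since they can expose acclimation effects that last movement misses.

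Until step 4 is done, present the values only as relative measures.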